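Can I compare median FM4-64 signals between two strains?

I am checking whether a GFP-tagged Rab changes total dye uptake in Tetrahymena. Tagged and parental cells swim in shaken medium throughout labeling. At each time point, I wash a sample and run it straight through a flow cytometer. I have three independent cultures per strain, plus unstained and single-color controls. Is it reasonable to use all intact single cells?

Yes. Extra screening is needed when Tetrahymena are immobilized under a coverslip, especially in polyethylene oxide, where they can develop apparent multivesicular phagosomes that accumulate FM4-64. Yours swim freely until measurement, so there is no mounting effect to screen out.

Gate intact single cells consistently, compensate using your single-color controls, and subtract each strain's unstained background from its median. Compare strains at matching times after labeling, treating each culture as one replicate. Report the result as total cell-associated dye, since cytometry also counts any left on the surface.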